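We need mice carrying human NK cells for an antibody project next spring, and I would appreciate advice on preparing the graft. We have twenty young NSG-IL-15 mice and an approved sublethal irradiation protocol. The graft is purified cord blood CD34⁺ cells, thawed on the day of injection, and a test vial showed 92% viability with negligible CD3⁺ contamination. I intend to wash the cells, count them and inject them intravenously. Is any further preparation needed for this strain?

No further preparation is needed. An extra step matters when the graft consists of mature NK cells expanded on feeders and cytokines. These arrive highly activated and can cause rapid weight loss in irradiated IL-15 transgenic hosts, so they are first cultured for two to four days without cytokines. You are injecting uncultured CD34⁺ progenitors, whose NK progeny will develop gradually inside the mouse. There are no activated effectors to calm, and days in unsupplemented medium would damage the graft.

Irradiate according to your protocol, usually within the day before transplantation. Thaw the cells quickly, dilute them gently, wash them and count the viable ones. Inject your established dose promptly, typically around 100,000 cells per mouse. Follow weight and condition under your approved endpoints.

At about twelve weeks, stain blood for human CD45, CD56, CD3 and CD16. Then distribute the mice among your antibody groups so that cord donor and NK cell count are balanced.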